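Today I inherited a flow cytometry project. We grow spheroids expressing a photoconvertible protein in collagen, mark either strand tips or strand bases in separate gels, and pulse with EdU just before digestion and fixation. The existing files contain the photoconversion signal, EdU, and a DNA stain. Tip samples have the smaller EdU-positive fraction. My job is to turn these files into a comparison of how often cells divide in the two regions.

The EdU gate tells me who was replicating in each region. Those cells could move tipward during G2 and divide there, so the division ranking might be the reverse. Switching to two-color FUCCI would only merge the phases I need to distinguish.

For a first look, I can divide EdU-negative singlets with doubled DNA content by EdU-positive cells. That numerator includes mitoses, so the next run needs phospho-histone H3, plus Ki-67. Then I will compare G2/S and M/Ki-67 between regions. Equal phase durations without movement predict equal ratios, while higher tip values suggest drift. Raw mitotic fractions will be my provisional answer.

In intact gels, I will identify G2 by cytoplasmic cyclin B1 without phospho-histone H3, fixing straight after 15 to 120 minutes of EdU. Older, unlabeled G2 cells should be farther forward if they drift.

Not every lab finds this pattern, and lengthy mitoses could fool me. I will check divisions per cell-hour in movies before naming the more proliferative region.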